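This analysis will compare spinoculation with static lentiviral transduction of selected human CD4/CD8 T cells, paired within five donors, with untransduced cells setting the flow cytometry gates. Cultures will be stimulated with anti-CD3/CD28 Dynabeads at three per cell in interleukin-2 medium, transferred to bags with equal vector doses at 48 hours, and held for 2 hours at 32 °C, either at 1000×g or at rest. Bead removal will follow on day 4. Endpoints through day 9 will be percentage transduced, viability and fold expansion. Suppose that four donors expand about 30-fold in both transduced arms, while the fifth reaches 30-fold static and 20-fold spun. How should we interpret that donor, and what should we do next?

The fifth donor's spun culture yielded a third fewer cells, which amounts to about 0.6 of a doubling out of roughly five. Flow gates and viability percentages could look normal despite such a shortfall, because neither records cells that have already disappeared.

One possible hidden cause is that centrifugation pressed the beads into the T cells and injured them. The beads are denser than cells, but a bead about 4.5 µm across exerts only roughly 0.2 nN at 1000×g, a load more likely to indent a cell than rupture it. Packing adds some force, although cells spread across a bag form a shallow layer. More tellingly, four donors had the same bead ratio and spin without any loss of expansion. Bead injury would therefore need to be peculiar to this donor or bag, which is possible but unsupported.

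A more ordinary unseen cause is unequal recovery. Cells can remain in bag corners or leave with the magnet while attached to beads, and the survivors would still look healthy. Losing a third at one step would explain the whole gap, but smaller handling losses combined with counting and feeding differences could also produce it. A growth difference of only about 6% per day over seven days would suffice. Such variation is quite plausible in one primary culture out of ten.

The best reading is that spinoculation generally preserved expansion, with one lower culture that most likely reflects handling or culture variation. It establishes neither bead damage nor donor sensitivity. The donor should remain in the paired analysis, with transduced cell yield reported alongside percentage transduced. The next step is to review that pair's counts, viability and handling records: a step down followed by parallel growth suggests a one-off loss, while continuing divergence suggests slower growth. If cells remain, that donor's pair can be repeated with counts around the spin and bead removal. Only a reproducible deficit would justify testing bead removal before spinning, and the protocol can otherwise stay as planned.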